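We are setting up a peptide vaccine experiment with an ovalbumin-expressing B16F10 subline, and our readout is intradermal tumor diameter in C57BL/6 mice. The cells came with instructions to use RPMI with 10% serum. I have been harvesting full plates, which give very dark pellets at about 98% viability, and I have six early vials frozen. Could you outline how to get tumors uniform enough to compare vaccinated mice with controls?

Your most important change is to stop growing full plates. Crowded B16F10 cells become dark and dendritic and form tumors less well, even with excellent viability. Poorly growing controls could then obscure a vaccine effect.

1. Thaw an early vial. Make the first split at 50–60% confluence, and allow three to five passages before use.
2. Keep every passage below 80% confluence, which for the parent line is around 6 × 10^6 cells per 10 cm plate. Measure how fast yours grow, and expand by adding plates.
3. Photograph each pellet, and watch for branching cells or dark medium. For the parent line in DMEM, gray to white is desirable, and black means starting from a new vial regardless of viability.
4. Check that rule in your system. It derives from one laboratory, and both subline and medium affect pigment. Use your sparse culture as the reference shade, and relate color to pilot tumor sizes before rejecting batches on color alone.
5. Require viability of 95% or more, hold the suspension on ice, and finish injecting within an hour.
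6. Shave mice aged seven to nine weeks. Leave out those with gray or black skin, where growing hair thickens the skin and encourages leaks.
7. Deliver 2 × 10^5 viable cells intradermally, then tug the skin. A bleb that stays behind is too deep.
8. Measure on day 4. The parent line should mostly give 2–4 mm tumors, with over 90% of mice above 2 mm, although your subline may differ. If you fall short, revisit color and density, then counts, viability, and depth.
9. Apply a prewritten exclusion for tumors under 2 mm before randomizing and vaccinating, since these rarely pass 5 mm by day 12.
10. Size the groups for substantial variation. Even well-prepared parental cells give tumors of roughly 5–15 mm on day 12.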